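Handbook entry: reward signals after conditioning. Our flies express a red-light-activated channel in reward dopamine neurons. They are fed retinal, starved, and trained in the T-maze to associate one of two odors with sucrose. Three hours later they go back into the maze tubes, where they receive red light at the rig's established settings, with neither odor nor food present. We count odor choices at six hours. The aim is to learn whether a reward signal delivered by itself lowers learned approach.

Keep this treatment in the maze. The container becomes a concern when flies are given real sucrose to weaken the memory. Sugar works in a housing-type agar vial without added odor, but can leave memory intact in a maze tube. Here the treatment is direct activation of reward dopamine neurons, which does not share that requirement, so there is no reason to adapt the lights for vials.

1. Prepare experimental flies and both parental controls on the same retinal and starvation schedule. Keep them shielded from light to avoid unintended activation.
2. Train two sets per condition, swapping which odor is rewarded, so that innate odor preferences cancel.
3. Hold the flies on sugar-free 1% agar at about 23°C and 60% humidity. They need water, and they must stay hungry to express the memory.
4. At three hours, load the maze tubes and illuminate as usual. Load matching groups for the same time with the light off, since handling might affect scores. Illuminate parental controls too, to reveal any effect of light itself.
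5. Alternate group order between runs to balance timing differences, and return all flies to agar.
6. Test at six hours. Subtract the number choosing the unrewarded odor from the number choosing the rewarded odor, and divide by the total. Average the two reciprocal sets to make one replicate.
7. Collect at least ten replicates per condition. Confirm that controls remember, because a loss cannot be measured without a memory to start from. Then ask whether light lowers the score more in experimental flies than in parental controls.

Describe a decrease as reduced memory expression, since choice behavior cannot establish erasure. If scores stay level, check light delivery, retinal feeding and channel expression, as in any optogenetic experiment.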